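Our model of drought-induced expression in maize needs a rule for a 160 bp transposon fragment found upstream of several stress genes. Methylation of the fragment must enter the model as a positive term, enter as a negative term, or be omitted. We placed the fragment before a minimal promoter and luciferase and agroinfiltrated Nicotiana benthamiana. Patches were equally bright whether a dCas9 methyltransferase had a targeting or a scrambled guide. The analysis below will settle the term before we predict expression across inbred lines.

The term will remain undecided until we have tried targeted demethylation. Equal brightness could mean that the leaf had already methylated the fragment, and omitting the term would then carry a false negative into every prediction.

**Measurements.** We will test one central and two terminal guides individually, since editing seems local. These and a scrambled guide will each accompany dCas9-TET1, its catalytically dead version, and unfused dCas9, compared within leaves. Promoter-only and methylation-independent reporters should stay flat.

**Endpoint.** R is the targeting/scrambled light ratio with active TET1 divided by that ratio with dead TET1. We will test log R against zero across plants.

**Decision.** R below one supports a positive term, and R above one supports a negative term, provided the binding controls show no similar shift. Either sign remains provisional for maize.

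**Verification.** Host methylation is only an inference, so we will bisulfite sequence scrambled and targeted reporters. A null counts only if methylation moved. A low baseline returns us to the methyltransferase. A saturated baseline moves gain-of-methylation testing to budding yeast, where a negative cannot justify omission.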